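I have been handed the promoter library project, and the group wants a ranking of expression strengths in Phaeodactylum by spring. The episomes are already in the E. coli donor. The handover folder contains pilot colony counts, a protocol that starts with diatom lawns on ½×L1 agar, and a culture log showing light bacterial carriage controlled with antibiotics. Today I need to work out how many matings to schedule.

I can only rank promoters that I recover, so exconjugant yield comes first. Scaling up the pilot would carry over its unsupplemented growth plates. Instead, I will give the diatoms four days on ½×L1 agar containing 5% LB before mating. That should roughly double the cells available and also double the colonies per cell. Feeding our resident bacteria makes me hesitate, but the benefit holds when their numbers are low, and I can inspect the lawns under the microscope. Support for this is limited, so I will mate equal cell numbers from both media before fixing the schedule.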